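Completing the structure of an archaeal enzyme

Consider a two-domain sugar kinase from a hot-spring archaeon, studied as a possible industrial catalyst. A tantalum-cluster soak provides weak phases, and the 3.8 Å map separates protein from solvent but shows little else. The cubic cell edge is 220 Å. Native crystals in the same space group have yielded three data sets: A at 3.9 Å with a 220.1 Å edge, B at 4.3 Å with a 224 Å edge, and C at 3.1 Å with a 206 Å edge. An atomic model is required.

The most important decision is which crystal to use first in cross-crystal averaging. Choose B. Crystal A is essentially isomorphous with the derivative and contributes little new phase information. Crystal C looks most attractive, but it has lost about 18% of its volume. Such contraction can rotate domains and swing helices, leaving no single rigid transformation that superimposes the two molecules. B differs by under 2%, which can supply new information while preserving the conformation.

Check B using I/σ and Rpim, estimated as Rmerge/√(multiplicity − 1). Rmerge alone penalises repeated measurement: 20% at 17-fold multiplicity corresponds to an Rpim of just 5%.

Next, improve the experimental map by density modification, fit provisional helices and enclose them in a mask. Put both data sets on the same indexing convention. In a program such as DMMULTI, enter B as amplitudes and sigmas only. Assume that the molecule keeps its orientation and position relative to the symmetry axes, and refine from there.

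Success appears as longer connected stretches and additional secondary structure, enough to assign domains and position homologues approximately. Side chains should not be expected, and one domain may lag behind.

Only now turn to C. Excise the averaged density of each domain and run a separate molecular-replacement search with each piece. Density can find a domain that rough coordinates miss, while a poor search suggests an internal hinge. A leading solution with a Z-score around 6 deserves consideration if it sits against the confidently located domain. Compute phases from the combined placements, commit to building only when both domains can be read, and validate with Rfree.

This sequence rests on little evidence, so the percentages are not cut-offs, and the maps must decide. C remains a valuable averaging partner if the enzyme is rigid or each domain has a reliable mask and operator.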